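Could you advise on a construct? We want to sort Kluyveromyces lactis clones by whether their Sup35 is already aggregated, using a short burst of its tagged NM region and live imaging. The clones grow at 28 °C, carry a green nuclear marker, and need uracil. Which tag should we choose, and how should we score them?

You will be judging a protein by something attached to it, and signals that survive leaving their source get misassigned. In single-cell secretion assays, antibody drifts onto neighbours' capture particles and makes idle cells seem active. Your equivalent would be a glowing fragment, cut from the fusion and mistaken for soluble NM, so that clones with aggregates go unnoticed.

With green occupied, you might reach for mCherry. But in baker's yeast, diffuse Sup35NM-mCherry doesn't demonstrate [psi-]: known [PSI+] strains usually look diffuse, probably owing to just such fragments. Sup35NM-GFP and Sup35NM-TagRFP-T both reveal foci there, so choose TagRFP-T. Your species still needs its own check. Find a clone with SDS-resistant Sup35 on a semi-denaturing gel, induce it alongside the rest, and believe negatives only if your construct lights up its existing aggregates.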